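Same gradient band, safe from nuclease, therefore inside the virus shell: that is how anyone purifying shells would want to read their RNA. But my reading says that virus-free cells yield protected RNA at that position too, its carrier unidentified. Ending up in the same place is weak evidence of belonging.

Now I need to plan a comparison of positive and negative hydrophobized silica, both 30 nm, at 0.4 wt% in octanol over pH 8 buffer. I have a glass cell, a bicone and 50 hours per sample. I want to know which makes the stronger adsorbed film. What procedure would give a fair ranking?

The interface is my gradient band, a place that material can reach without being incorporated. Sunken particles, like that background RNA, would join the total, and I could award first place to whichever silica settles most. A particle-free blank won't mimic the virus-free control, since omitting particles removes the sediment too.

Negative silica, though repelled, can pile up and stiffen the reading without limit. Water taken up by octanol is the likely destabilizer, which makes presaturation a possible aggravation. Even positive silica clouds the interface eventually.

I'll watch both kinds for 50 hours in glass at the working depth, using dry, damp and saturated octanol and dry octanol over buffer, and logging haze and supernatant concentration. If water speeds settling, I'll start dry and rank only before appreciable deposition. Each also gets a pendant drop test against particle-free oil, where lowered tension, impurities excluded, would support adsorption.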